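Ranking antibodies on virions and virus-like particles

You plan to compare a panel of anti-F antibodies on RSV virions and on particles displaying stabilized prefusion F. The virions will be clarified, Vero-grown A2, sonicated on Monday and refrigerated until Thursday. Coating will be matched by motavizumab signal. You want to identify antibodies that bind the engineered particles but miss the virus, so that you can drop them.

Each binding signal reflects both the antibody and the forms of F still present. Unfixed A2 stocks can start with little prefusion F, especially after sonication, and lose nearly all of it within three refrigerated days. Matching by motavizumab, which measures total F, hides this, so you could discard good prefusion-specific antibodies.

Request virus harvested at 60–63 hours without sonication, and assay it that day. If it must wait, fix it fresh with about 0.05% formaldehyde at 25 °C for 24 hours. Drop antibodies only when the prefusion-specific control AM22 binds those same virions well.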